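Seeing normal touch sensitivity in male rats dosed under anesthesia, one might decide that drug activation of spinal astrocytes does nothing. Yet dosing awake makes them hypersensitive, probably because touch and movement must accompany the activation.

Certain mouse intestinal T cells likewise seem unable to make the immune messenger IFN-γ under routine stimulation, although three hours with another messenger, IL-23, reveals the ability. Each response appears to need a second input that the simpler procedure omits.

**Worked case**

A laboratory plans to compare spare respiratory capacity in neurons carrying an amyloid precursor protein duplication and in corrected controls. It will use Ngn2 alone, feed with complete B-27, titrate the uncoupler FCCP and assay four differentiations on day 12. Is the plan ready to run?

These cells are tested only while protected, and a defect that needs an accompanying challenge stays silent without it. The mutation stands where astrocyte activation stood, with oxidative stress as the possible counterpart of touch or IL-23. Vulnerable neurons might therefore pass as normal.

In presenilin mutants, antioxidant-rich medium can mask lost spare capacity, probably by buffering that stress. Results vary among laboratories, and for this duplication it is only a suspicion to test. Revise the plan to use 2% B-27 minus antioxidants from day 5 as the primary condition, with complete-medium wells alongside. Add a day 20 assay, since the presenilin deficit can take that long with Ngn2 alone, against day 12 with added miR-9/9* and miR-124.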